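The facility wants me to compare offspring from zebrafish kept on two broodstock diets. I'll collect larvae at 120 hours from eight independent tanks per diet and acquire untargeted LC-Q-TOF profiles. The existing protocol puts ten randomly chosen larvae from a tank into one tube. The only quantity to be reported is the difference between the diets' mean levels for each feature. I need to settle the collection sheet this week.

Each tube's profile arises from ten larvae contributing to one extract, so each intensity roughly reflects their average. Whatever distinguishes one larva from another disappears during grinding.

That would matter if I were relating metabolism to deformities after drug exposure, where severely abnormal larvae differ from the rest. I'd then consider scored individuals, since one can yield nearly the same number of quality-filtered features as ten. Labs report different outcomes on that, so I'd first compare singles and pools on our instrument.

Here, though, the report contains only differences between diet means. Several independent pools estimate a mean perfectly well, and I have eight tanks for each diet. Nothing in the question requires tracing a profile back to one animal.

I'll keep the existing protocol. The sheet will list sixteen tubes, each holding ten randomly picked larvae from one tank. I'll run them in random order with the usual blanks and reference injections, and compare the diets with eight replicates apiece.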